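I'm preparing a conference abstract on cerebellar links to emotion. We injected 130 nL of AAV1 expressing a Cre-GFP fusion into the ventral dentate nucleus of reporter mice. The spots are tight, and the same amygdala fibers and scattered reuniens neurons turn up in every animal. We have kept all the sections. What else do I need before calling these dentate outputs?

You need to exclude a parabrachial source. Despite tight spots, AAV1 can infect that nucleus in every animal, probably by traveling along the superior cerebellar peduncle, and it supplies both regions.

Image GFP throughout the ipsilateral parabrachial nucleus, using the same settings for the dentate core and ventrolateral thalamus. Weak nuclear signal fits synaptic transfer, while signal rivaling the core points to infection. Set aside mice with substantial infection or strongly labeled parabrachial pathways. Call both projections unresolved in the abstract unless another approach, such as retrograde labeling from each region, confirms them.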